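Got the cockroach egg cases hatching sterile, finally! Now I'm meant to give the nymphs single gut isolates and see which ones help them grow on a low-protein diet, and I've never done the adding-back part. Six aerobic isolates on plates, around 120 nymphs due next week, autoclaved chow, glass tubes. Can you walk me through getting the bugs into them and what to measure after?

The easiest route is through their food. Grow each isolate in broth for a day or two, wash twice in sterile PBS and adjust to about 10⁸ cells/mL, plating dilutions to get the real dose. Add about 50 µL to a small piece of sterile diet, offer it as the only food within a couple of days of hatching, and repeat twice that week. Check that your chow really is low in protein, as standard rodent chow could hide any benefit.

I'd run eight groups of 15: the six isolates, a PBS-only control, and a positive control given fresh colony faeces. Spread each egg case across groups, and house nymphs singly with a breathable plug and moist sterile cotton at about 27 °C. Isolation slows growth in some species, so trios are an alternative, but then the tube is your replicate. Check each hatch for sterility by plating a crushed sibling.

A week after the last dose, with nymphs moved to clean tubes and food, plate their faeces to see whether the isolates persist. If one doesn't, redose weekly and report it as continuous feeding.

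Record moults and deaths daily, using time to each moult as your main measure. At six to eight weeks, measure mass and head width, plate homogenised guts, and check the germ-free controls by 16S PCR.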